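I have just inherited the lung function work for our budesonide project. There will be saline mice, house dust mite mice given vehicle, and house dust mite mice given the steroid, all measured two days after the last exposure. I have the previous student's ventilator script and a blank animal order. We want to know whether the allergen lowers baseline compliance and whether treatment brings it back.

Before ordering, I need a readout with a deficit big enough to reverse. The old script runs only oscillometry and partial loops, where I should expect gaps of around 3% and 6%. I could easily miss those and wrongly call the lungs normal. Full-range compliance from degassed lungs should be about 35% down, so that will be my main endpoint.

I will append a terminal sequence under deep anesthesia, with roughly five minutes on pure oxygen, five minutes occluded, a slow inflation to 40 cmH₂O, and deflation to −10. For every mouse I will fit ΔV/ΔP over the same linear deflation stretch, about 3–7 cmH₂O. Simply inflating to 40 will not do, as the partial loop already goes there.

Those expected sizes come from one lab's untreated female BALB/c mice, so I need my own pilot deficit Δ and standard deviation SD. Then I can order n ≈ 16[SD/(fΔ)]² per group, where f is the fraction I expect budesonide to reverse. Detecting half reversal will take four times as many mice as detecting the deficit itself.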